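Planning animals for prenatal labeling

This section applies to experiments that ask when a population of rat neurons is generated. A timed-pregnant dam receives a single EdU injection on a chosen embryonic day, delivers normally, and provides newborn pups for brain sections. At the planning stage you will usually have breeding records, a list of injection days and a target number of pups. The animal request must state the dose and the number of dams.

1. Specify 25 mg/kg. This choice matters most, because higher doses, including the customary 50 mg/kg, can shrink litters and make breeding records too optimistic. At 10 to 25 mg/kg, litters stay near normal and neurons are easy to detect.

2. Keep that dose for later injection days. Injecting closer to term offers no dependable protection.

3. Calculate expected litter size as m = L × r, the untreated mean times the fraction retained. Begin with r near one. A higher dose needs a pilot, with lost litters scored as zero, because the size of the loss is poorly known.

4. Request the smallest number of pregnant dams, n, satisfying n × m − 1.645 × s × √n ≥ N, where s is the standard deviation of litter size and N is your pup target. This gives about 95% assurance. Allow independent litters for every day, since littermates share one injection.

5. Order in batches and check early births against the records. This leaves time to drop toward 10 mg/kg if litters are small and staining is strong.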